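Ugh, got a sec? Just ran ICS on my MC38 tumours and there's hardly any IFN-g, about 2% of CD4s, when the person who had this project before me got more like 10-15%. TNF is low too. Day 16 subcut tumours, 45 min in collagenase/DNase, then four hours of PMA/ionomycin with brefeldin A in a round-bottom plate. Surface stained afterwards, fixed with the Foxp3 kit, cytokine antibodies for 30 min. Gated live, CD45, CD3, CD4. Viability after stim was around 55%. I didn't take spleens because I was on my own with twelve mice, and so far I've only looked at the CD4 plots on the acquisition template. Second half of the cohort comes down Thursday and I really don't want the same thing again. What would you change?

I'd check the gating first, because PMA downregulates CD4 and your responders may have slipped out. Plot CD4 against IFN-g on all live CD45 cells, then try a generous CD3+ CD8-negative gate. Check the CD8s too. If they're bright, stimulation and staining worked. If they're also flat, suspect struggling cells (55% viability is low) or old reagents.

For Thursday, digest for 30 minutes, enrich with Percoll or CD45 beads, and plate at most a million cells per well. Use fresh PMA at 50 ng/ml, ionomycin at 1 µg/ml and brefeldin. Add CD4 antibody to the intracellular mix, and use Cytofix/Cytoperm unless you need Foxp3, since that kit can weaken cytokine staining.

Take just one spleen as a positive control, and ideally compare both fixatives on spare splenocytes beforehand.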